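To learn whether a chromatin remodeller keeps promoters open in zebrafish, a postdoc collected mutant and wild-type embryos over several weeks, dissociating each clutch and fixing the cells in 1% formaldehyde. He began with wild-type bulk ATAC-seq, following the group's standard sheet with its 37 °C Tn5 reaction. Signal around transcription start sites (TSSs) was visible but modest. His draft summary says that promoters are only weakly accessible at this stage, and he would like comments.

That summary risks attributing to the embryos a weakness introduced at the bench. In crosslinked nuclei, tagmentation at 37 °C can give only about two thirds of the TSS enrichment available at 55 °C. Experience with fresh material misleads here, since heating native nuclei lowers their enrichment.

I would repeat the preparation with two aliquots from one clutch. Each needs 20,000 permeabilised nuclei in 6.6 µL of PBS with 0.04% BSA. To each, add 10 µL 2× Omni or Nextera buffer, 2 µL water, 0.2 µL 10% Tween-20, 0.2 µL 1% digitonin and 1 µL loaded Tn5. Give one tube 30 minutes at 55 °C and the other 30 minutes at 37 °C, in thermocyclers with no agitation. Stop each with 60 µL of 10 mM Tris (pH 8.5) containing 0.067% SDS and 1.33 mg/mL proteinase K. Shake at 1,000 rpm and 65 °C for 15 hours to undo the crosslinks, and clean up the DNA.

The cooler tube matters because the benefit is known from human lymphoblastoid cells, and fish embryos may differ. Judge the pair on three numbers together. The first is TSS enrichment, the height of the aggregate TSS peak divided by coverage 2 kb away. The second is the mitochondrial share of reads. The third is the proportion of nuclear reads within an independent or pooled peak set, which may stay flat even when promoters improve. Look at coverage over the remodeller's suspected targets too, but do not pick a winner by counting sub-nucleosomal fragments.

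At 55 °C, expect marginally thinner enhancer coverage and more mitochondrial DNA, perhaps half the library or more. Sequence at least the desired nuclear reads divided by the non-mitochondrial fraction. If the promoter gain holds, use 55 °C for both genotypes, since mixed temperatures could masquerade as altered motif accessibility.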